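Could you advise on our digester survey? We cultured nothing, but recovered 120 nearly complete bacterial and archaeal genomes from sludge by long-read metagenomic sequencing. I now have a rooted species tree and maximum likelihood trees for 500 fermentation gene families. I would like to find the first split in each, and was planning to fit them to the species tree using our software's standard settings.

Begin with minimal ancestor deviation (MAD), which finds the root that makes branch lengths most consistent with a clock. Then reconcile those trees and count transfers. Above roughly 0.05 per leaf, or 0.1 for almost error-free trees, retain MAD. However the genomes were obtained, tree errors degrade reconciliation rooting, and plentiful transfer shifts its roots toward the tips despite tuning. For the remaining families, root by parsimonious reconciliation, but change the standard loss/duplication/transfer costs from 1/2/3 to 1/2/5, which locates roots more accurately. Treat MAD cautiously wherever lineages evolve at very different speeds.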